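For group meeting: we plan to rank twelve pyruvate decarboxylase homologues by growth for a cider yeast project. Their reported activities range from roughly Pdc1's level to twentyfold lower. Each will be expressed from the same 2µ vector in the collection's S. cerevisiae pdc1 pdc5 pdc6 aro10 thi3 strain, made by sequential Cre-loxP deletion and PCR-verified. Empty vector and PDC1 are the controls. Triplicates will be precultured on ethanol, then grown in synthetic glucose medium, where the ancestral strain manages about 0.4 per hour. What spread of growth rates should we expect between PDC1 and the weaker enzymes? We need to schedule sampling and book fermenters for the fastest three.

Ranking by growth assumes that decarboxylase activity limits growth and that restoring it returns the host to its ancestral rate. The empty vector should indeed fail on glucose, because Pdc-negative cells lack their usual source of cytosolic acetyl-CoA and struggle to reoxidize NADH. However, modest activity relieves much of that defect in aerated culture. A multicopy vector also compensates for weak enzymes, especially as selection favours cells with more copies. A twentyfold activity range should therefore shrink considerably.

The next issue is the ceiling. The figure of 0.4 per hour belongs to an ancestor without the deletions or plasmid burden. Thi3 regulates thiamine genes, so cofactor supply could matter, although the thiamine in standard synthetic medium should largely cover that. Losing Aro10 should matter little with ammonium as the nitrogen source.

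The construction history is harder to dismiss. Each deletion leaves a loxP site, and later rounds of Cre can recombine those sites, rearranging chromosomes. Repeated transformation and propagation of a sick strain can also fix other mutations. PCR showing that the genes are absent does not establish that the remaining genome is normal. Any resulting defect would cap all the transformants alike, and the two planned controls would still appear to work.

The most likely outcome is a narrow cluster, with PDC1 itself below 0.4 and possibly near half that. As a planning estimate, most functional homologues may lie within 20 to 30 percent of PDC1, with only the weakest or poorly expressed trailing. Compression is fairly likely, whereas a host defect is only a plausible risk, but either could make the fastest three indistinguishable.

Before booking fermenters, run PDC1 and the weakest homologue beside the ancestor, reading density at least hourly for 48 to 72 hours. If the two transformants barely separate, choose the three candidates by decarboxylase activity in extracts instead of by growth.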